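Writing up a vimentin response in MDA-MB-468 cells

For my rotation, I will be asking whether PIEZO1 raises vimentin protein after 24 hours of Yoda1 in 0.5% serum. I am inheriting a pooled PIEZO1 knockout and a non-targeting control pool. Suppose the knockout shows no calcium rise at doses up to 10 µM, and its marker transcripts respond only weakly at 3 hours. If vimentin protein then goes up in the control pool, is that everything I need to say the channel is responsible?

You also need the 24-hour vimentin blot from the knockout. In pooled PIEZO1 knockout MDA-MB-468 cells, the calcium response can be absent and early transcript increases clearly weakened while the vimentin protein increase in 0.5% serum is only partly reversed. The same holds for the E-cadherin decrease at 72 hours. Your two early readings therefore cannot tell you how much of the protein response needs the channel.

Don't take a leftover response for granted, either. Different labs get different results, and slow Yoda1 effects often vanish or shrink markedly with PIEZO1 loss, even at four days in mouse pancreatic stellate cells. Check yours as follows.

1. Set up four conditions side by side: control with vehicle, control with Yoda1, knockout with vehicle and knockout with Yoda1. Use the dose and serum level that your claim will concern.
2. Harvest at 24 hours and measure vimentin protein in all four, with your usual loading normalisation and independent repeats. Any other endpoint you add needs the same comparison at its own time.
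3. Calculate the Yoda1-versus-vehicle response within each pool, then compare the two responses.
4. Attribute to PIEZO1 the part that the knockout eliminates. If the increase disappears, call it PIEZO1-dependent in your cells. If it merely shrinks, write "partly reversed", however flat the calcium trace is.
5. Leave whatever remains unassigned. Yoda1 might act through another target, or the pool might retain channel activity too faint for the calcium assay but enough to move a protein over time.
6. Before calling a remainder off-target, try the same four conditions with validated null clones. A response in truly null cells does not require PIEZO1. Cloning takes weeks and introduces clonal variation, so begin with vimentin.

Keep the calcium assay as confirmation that the acute response is gone. Put the knockout on your next blot, and write "Yoda1-induced" in your draft until that comparison shows dependence.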